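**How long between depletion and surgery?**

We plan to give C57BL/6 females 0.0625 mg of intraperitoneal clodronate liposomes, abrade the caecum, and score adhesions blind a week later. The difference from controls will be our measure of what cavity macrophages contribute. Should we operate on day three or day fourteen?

**Best answer**

Either schedule credits one population with everything a treatment does, so effects on similar targets get counted too. In airway recordings, a bicarbonate uptake blocker briefly raises the current it should lower, probably by opening chloride channels. That disturbance can be waited out.

Yours can't be assumed to pass. Liposomes drain into blood and reach the liver's Kupffer cells. If those promote adhesions, you'll overrate the cavity.

Your dose empties the cavity of resident macrophages without overt neutrophilia, but also kills most Kupffer cells within 24 hours, and apparently some omental macrophages. Later liver counts can look normal because initially TIM4-negative replacements arrive. Measure totals and TIM4-positive fractions in lavage, liver and omentum at 24 hours, surgery and endpoint. Choose day fourteen, which leaves time to give an extra group 100,000–200,000 purified cavity macrophages on day eight and test for rescue.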